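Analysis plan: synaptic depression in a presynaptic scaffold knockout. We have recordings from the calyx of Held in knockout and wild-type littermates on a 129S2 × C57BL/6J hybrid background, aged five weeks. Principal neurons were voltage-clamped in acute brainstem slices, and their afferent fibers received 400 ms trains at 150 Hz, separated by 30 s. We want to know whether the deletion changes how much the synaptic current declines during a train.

This background would be a concern in an anesthetized mouse, where fast spontaneous firing probably depresses the hybrid calyx in advance and leaves little for a sound to reveal. That experiment would call for young adult C57BL/6J mice and a focus on cells below 20 Hz. Our slices, however, are disconnected from the cochlea, so the afferents rest between trains and each train starts from a recovered synapse. We will therefore keep the hybrids, divide steady-state current amplitude by first-response amplitude, and compare genotypes across all acceptable recordings, with mouse as a random effect.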